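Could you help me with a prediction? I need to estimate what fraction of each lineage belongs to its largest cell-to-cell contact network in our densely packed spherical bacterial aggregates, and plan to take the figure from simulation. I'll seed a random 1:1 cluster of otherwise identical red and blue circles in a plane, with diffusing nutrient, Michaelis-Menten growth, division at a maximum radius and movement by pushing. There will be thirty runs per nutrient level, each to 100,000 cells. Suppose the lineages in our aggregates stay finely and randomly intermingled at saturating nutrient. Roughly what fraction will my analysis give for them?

Let's draw one red cell and ask how many red neighbours it touches. With random mixing, we have a percolation problem: each lineage occupies half the positions, and we need to know whether half is enough to connect across the aggregate.

In a dense sphere, each cell touches roughly six to twelve others, and a spanning network appears once a lineage holds roughly 20 to 30% of the positions. At 50% we are well above that threshold. Red paths pass over and under blue ones, so both lineages form networks containing nearly all their cells.

Now we draw the circles in a plane. Even with six neighbours each, the threshold is 50%, and with the four or five actual contacts of a disordered packing it is higher. A red path across the colony also walls off blue on either side. We are therefore at or below the threshold, and each lineage breaks into many pieces.

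We might also worry that pushing in a plane exaggerates segregation. At saturating nutrient, growth occurs throughout the colony, so we expect local clonal patches more than strong sectors. These could shift the number, but even perfect mixing would leave the connectivity problem intact. Thirty runs would only estimate the planar value more precisely.

So we should expect the simulation to give very roughly 0.3 to 0.5 if contacts are scored generously, with wide variation between runs, and perhaps 0.1 or less if they are scored strictly. The real aggregates should be close to 1, roughly 0.9 or above for each lineage. The planar figure would be a serious underestimate. We should simulate spheres in three dimensions, or, for this well-mixed case, simply colour a dense three-dimensional packing at random and measure its largest same-colour networks.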